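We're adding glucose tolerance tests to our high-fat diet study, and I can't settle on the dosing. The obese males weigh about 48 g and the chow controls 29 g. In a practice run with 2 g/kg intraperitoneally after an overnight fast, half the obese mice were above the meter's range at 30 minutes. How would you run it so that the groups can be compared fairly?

I'd give every mouse the same fixed dose, about 40 mg of glucose intraperitoneally (200 µL of 20%). At 2 g/kg, your obese mice received 96 mg against 58 mg for controls, although their extra weight is mostly fat, which takes up relatively little glucose. If you can measure body composition, 1 to 1.5 g/kg of lean mass is a good alternative, especially when lean mass differs between groups.

Fast for five to six hours from early morning, in clean cages with water, since overnight fasting is a substantial stress for mice. Measure tail glucose at 0, 15, 30, 60, 90 and 120 minutes, alternating groups and staggering injections. Collect plasma for insulin at 0 and 15 minutes to help distinguish resistance from poor secretion.

Pilot this in three or four mice per group, at least a week after their last test, and drop to 30 mg if readings still exceed the range. Keep capillaries ready so that you can assay diluted plasma from any off-scale mouse, rather than recording the meter's maximum or excluding it.

Report the raw curves and the area above each mouse's baseline, so that higher fasting glucose isn't mistaken for poorer clearance.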